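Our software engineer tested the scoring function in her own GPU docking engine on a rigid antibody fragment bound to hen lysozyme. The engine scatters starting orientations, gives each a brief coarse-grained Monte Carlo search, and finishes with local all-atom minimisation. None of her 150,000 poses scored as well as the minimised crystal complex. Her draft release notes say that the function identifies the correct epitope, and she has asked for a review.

The claim needs a harder test. Like random-start RosettaDock, this engine explores only the neighbourhood of each placement. The crystal pose was handed its minimum, while rival epitopes had to be hit by chance, so a better-scoring one may remain unvisited. Further minimisation of the leading poses cannot reach it.

Replace the brief searches with coarse-grained, rigid-body replica exchange, in which hot replicas release the antigen and cold ones explore new contacts. Tune three temperatures from mostly bound to mostly unbound, aiming for about 25% swap acceptance, and restrain the partners from drifting apart. Run four independent simulations of five million steps, attempting swaps and saving every 1,000.

Drop the hottest level and plainly unfavourable poses, then minimise all the others. Compare their interface energies with 1,000 identical refinements of the same monomers placed in the crystal arrangement.

Any clearly deeper wrong epitope fails the function. A provisional pass requires repeated binding and unbinding, agreement between simulations and a clearly lowest native basin. Otherwise, the notes should say that the test was inconclusive.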